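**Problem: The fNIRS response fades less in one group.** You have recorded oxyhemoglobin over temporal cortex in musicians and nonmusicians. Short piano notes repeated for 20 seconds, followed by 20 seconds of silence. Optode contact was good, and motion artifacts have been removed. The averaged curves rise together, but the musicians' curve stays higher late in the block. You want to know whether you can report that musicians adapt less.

**Possible cause:** Each note's hemodynamic response can end in an undershoot that subtracts from later responses. These dips accumulate, lowering the plateau while largely sparing the first peak. A shallower undershoot therefore mimics weaker adaptation, even after you divide by the peak.

**Remedy:** Look at the silence. Subtract the mean of the last 4 seconds before onset, checking that the signal has recovered there. For each person, average 4–6 seconds after onset (transient), 12–20 seconds (sustained) and 26–30 seconds (offset), confirming these windows on the pooled curve. Compare groups on all three and on sustained minus transient. Then compare plateaus in subgroups matched on offset.

If the musicians dip less and matching removes the gap, undershoot could explain it, although matching can also remove real effects with a shared cause. A gap that persists with comparable transients and offsets, judged by confidence intervals, makes altered adaptation more credible.

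Support for this check is limited and comes from fMRI, so confirm that your own curves dip after the notes stop.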